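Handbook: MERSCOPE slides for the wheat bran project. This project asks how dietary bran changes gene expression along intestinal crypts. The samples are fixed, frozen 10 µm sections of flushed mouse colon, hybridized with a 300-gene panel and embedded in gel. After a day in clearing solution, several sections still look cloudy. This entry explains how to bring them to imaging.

1. Check what the tissue is, because that determines what cloudiness means. Young wheat inflorescences can give good data without turning transparent, probably because their cell walls persist. They get a fixed one-day digest and an enzyme-free hold, and are judged by DAPI staining and autofluorescence. These sections are mouse colon, which has no cell walls, so the usual transparency endpoint applies.
2. Continue clearing according to the manufacturer's guidance for fixed, frozen tissue. Cloudiness here suggests remaining protein and lipid, which can scatter light and raise background.
3. Inspect the slides daily and keep the gels covered with solution, since drying damages them.
4. If cloudiness persists, consult the manufacturer's instructions for resistant tissue. Stay within the stated times and temperatures to protect the RNA.
5. Proceed when the sections are transparent. Move the instrument booking if necessary, because an incompletely cleared section can waste a run.
6. Wash, stain with DAPI and PolyT, confirm the staining, and load as usual. Well-stained nuclei are needed for assigning transcripts to cells along each crypt.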